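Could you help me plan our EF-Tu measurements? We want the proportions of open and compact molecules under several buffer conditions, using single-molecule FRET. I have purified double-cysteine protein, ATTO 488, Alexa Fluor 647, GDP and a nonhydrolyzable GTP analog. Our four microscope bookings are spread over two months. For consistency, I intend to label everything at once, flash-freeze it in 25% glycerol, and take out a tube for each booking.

Your histograms will be built from photon bursts as individual molecules cross the laser focus, and any molecule giving high FRET will tend to be scored as compact. Unfortunately, thawed labeled EF-Tu sometimes includes an artificial population at 0.9–1, even with your freezing recipe. It appears unpredictably and could imitate a buffer effect. Nobody has established its cause or frequency.

My main change is to label a small batch just before each booking, preferably from a recent purification. Hold it dark on ice, and freeze only spares.

Incubate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C. Dilute to 50–100 pM with 1 mM nucleotide and 0.1 mg/mL BSA. Collect never-frozen references with both nucleotides in one standard buffer.

Start every booking with that GDP control, and run it on any spare you thaw. Among doubly labeled molecules, a rise in the share above 0.9 that exceeds fresh replicate variation means you should relabel. Finally, verify that the analog still promotes compaction, and obtain at least three measurements from two purifications.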